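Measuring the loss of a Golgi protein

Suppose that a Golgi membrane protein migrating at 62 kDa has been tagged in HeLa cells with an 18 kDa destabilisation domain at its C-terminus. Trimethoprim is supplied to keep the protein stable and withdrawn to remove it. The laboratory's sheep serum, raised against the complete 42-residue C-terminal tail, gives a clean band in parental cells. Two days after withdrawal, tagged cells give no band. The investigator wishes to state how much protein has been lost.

Comparing these two lanes suggests total depletion, but it assumes that the serum binds the fusion as it binds the native protein. Retaining the whole immunogen does not guarantee this. The response to a short tail can be concentrated on very few epitopes, and any that require the terminal carboxyl group are destroyed by fusion. Unfolding the protein does not recreate them. An undiminished protein can thus leave a blank lane. The evidence for this failure is limited, and neither its frequency nor its mechanism is established, so each serum must be judged by experiment.

First, select a second antibody directed away from the tag, such as one against the luminal domain. An antibody to the tag also reveals the fusion, but gives no information about untagged protein.

Second, prepare matching blots of parental cells and of tagged cells grown with and without trimethoprim. Probe one with each antibody.

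Third, and most importantly, look for a band near 80 kDa in the tagged cells given trimethoprim. A sheep serum that shows this band is fit for the measurement. When only the luminal antibody shows it, the serum cannot see the fusion and should be kept for detecting residual 62 kDa protein. When neither shows it, expression has yet to be demonstrated.

Fourth, dilute the stabilised tagged lysate serially to determine the linear range and detection limit. Parental dilutions calibrate only the native protein. Using a successful antibody and loading-corrected signals, calculate:

Depletion = 1 − (80 kDa signal without trimethoprim / 80 kDa signal with trimethoprim).

If the band vanishes and a tenfold dilution is the last one visible, report depletion of at least about 90%.

Finally, examine smaller species, since processing may release the luminal domain from the degron's control. Fragments that run higher in tagged than in parental cells still contain the tagged end.

The cells may be called depleted only when a fusion band has been detected and shown to decline.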